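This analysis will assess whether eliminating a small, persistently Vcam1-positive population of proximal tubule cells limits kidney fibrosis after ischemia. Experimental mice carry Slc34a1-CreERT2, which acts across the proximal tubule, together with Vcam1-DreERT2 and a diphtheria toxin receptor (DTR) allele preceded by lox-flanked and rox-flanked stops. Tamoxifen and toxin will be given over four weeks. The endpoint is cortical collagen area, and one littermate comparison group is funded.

A quick comparison against mice lacking the tubule driver could make useful ablation appear ineffective. That driver leaves the whole lineage relying on one possibly leaky stop, so prolonged toxin may scar kidneys regardless of Vcam1.

We will therefore calculate mean collagen in triple-allele mice minus that in Slc34a1-CreERT2 DTR littermates, with identical surgery, tamoxifen and toxin. Effects of the Vcam1 driver will be reported as unmatched.

Because support is slight and comes from liver, we will first assess cell death and collagen in uninjured, tamoxifen-treated controls with and without toxin.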